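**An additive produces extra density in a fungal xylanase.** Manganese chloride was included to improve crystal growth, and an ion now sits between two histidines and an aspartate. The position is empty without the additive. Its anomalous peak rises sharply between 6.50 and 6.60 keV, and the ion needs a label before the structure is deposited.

Measure across the zinc edge before labeling it. Your result shows that manganese is present, but zinc from reagents, labware or protein could still dominate, even though the site requires the additive. On one crystal, collect low-dose anomalous data at 6.50, 6.60, 9.60 and 9.70 keV. Also bracket the edge of any other metal seen in a fluorescence spectrum excited at about 12 keV. Compare maps using f″(S) × site peak / mean sulfur peak. Jumps at both edges mean a mixture. Keep the manganese label provisional until adequate data show no competitor's jump.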